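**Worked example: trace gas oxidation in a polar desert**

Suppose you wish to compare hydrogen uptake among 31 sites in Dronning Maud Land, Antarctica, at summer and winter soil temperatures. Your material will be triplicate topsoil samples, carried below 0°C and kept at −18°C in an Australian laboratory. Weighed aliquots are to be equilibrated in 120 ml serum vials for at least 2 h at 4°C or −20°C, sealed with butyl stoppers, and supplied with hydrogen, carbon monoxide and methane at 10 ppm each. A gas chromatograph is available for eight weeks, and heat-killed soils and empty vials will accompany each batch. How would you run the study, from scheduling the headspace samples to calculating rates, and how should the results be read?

Run the 186 live vials in staggered batches, and compare first-order uptake constants per gram of dry soil. Start the −20°C vials first, sampling at zero, after a few days and then at widening intervals for six to seven weeks. At 4°C, try 0, 4, 24, 48, 96 and 168 hours, adjusting after the first batch. This needs roughly 1,100 injections plus controls, which fits eight weeks. Keep vials at temperature during sampling.

Correct for gas withdrawn, fit ln(concentration) against time, and subtract the control loss constant. Multiply by the headspace hydrogen, roughly 50 nmol initially, and divide by dry mass. For atmospheric hydrogen, scale this rate by 0.53/10, provided decay is first order.

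The schedules differ because uptake should be much slower at −20°C. Leakage or gas released by stoppers could distort such long runs, but the empty and heat-killed vials measure these effects. Loss beyond the controls therefore indicates biological oxidation. Read the rates as each site's uptake capacity under laboratory conditions, and report curves indistinguishable from controls as below detection.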